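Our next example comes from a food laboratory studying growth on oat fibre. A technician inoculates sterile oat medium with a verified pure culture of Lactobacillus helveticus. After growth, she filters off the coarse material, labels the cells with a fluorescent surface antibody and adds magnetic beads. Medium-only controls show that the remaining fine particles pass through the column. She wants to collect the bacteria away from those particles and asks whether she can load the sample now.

Recall when we would hesitate at this point. In a mixed community, other species can adhere to the target and travel with it into the eluate, however good the antibody. There we would use 0.25% trypsin-EDTA for 15 minutes at 37 °C, after the beads have bound and before the column, to release them.

Now look at what went into her flask. The medium was sterile, and she added a single organism. There is no second species to come along. If two cells stick together, both are L. helveticus, and she wants both. Digestion would offer no gain in species purity, and it would probably trim proteins from the cells she is collecting.

So yes, she can proceed in the ordinary way. She washes the labelled cells, loads a conditioned column in the magnet and keeps the flow-through. She rinses three times with separation buffer, removes the column from the magnet and elutes in 500 µL. A look at the fluorescence in both fractions will tell her how well she recovered the cells.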